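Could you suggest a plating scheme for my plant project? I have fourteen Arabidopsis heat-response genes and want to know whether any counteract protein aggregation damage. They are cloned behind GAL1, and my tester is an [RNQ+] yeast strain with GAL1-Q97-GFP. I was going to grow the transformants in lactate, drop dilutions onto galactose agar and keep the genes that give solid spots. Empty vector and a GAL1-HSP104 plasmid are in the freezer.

Add a night in liquid galactose before you spot. Your plant protein and Q97 switch on together, and strongly expressed Q97 aggregates in nearly all expressing cells within about six hours. A real suppressor, even Hsp104, may then give just a sprinkling of colonies, which your rule would reject. Preinduction can turn that into uniform growth while inactive genes still fail, probably because Rnq1 seeds are gradually lost and protected cells multiply.

1. Transform everything afresh from one [RNQ+] stock, including both controls. Keep histories matched, since an old suppressor strain may already have lost its seeds.
2. Grow independent transformants in selective lactate at 30°C. Move part of each into selective 2% galactose overnight, and leave the rest growing in lactate.
3. Match densities and spot tenfold dilutions of both sets on selective galactose and glucose.
4. Pick hits chiefly from the preinduced set, requiring repeatable, even growth beyond preinduced empty vector. Unequal glucose spots are acceptable here because Q97 kills cells overnight.
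5. Count isolated colonies in the lactate set. If they keep appearing with a gene and not with vector, they support suppression.
6. Retransform hits and verify Q97 expression, as preinduction can enrich unrelated escapers too.
7. Compare Rnq1 in supernatant and pellet. Also express each hit without Q97 and compare soluble Rnq1 with vector after one and seven days. Seed loss is a mechanism of suppression, but does not show protection of cells that keep the prion.

The support for this approach is narrow and qualitative, so try both routes on your controls first. Adjust the induction time until Hsp104 grows evenly and vector stays inhibited. Avoid prolonged passaging, because a week in galactose can raise soluble Rnq1 even in controls. A fast-acting gene may need no preinduction, and your direct spots remain the test of immediate protection.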